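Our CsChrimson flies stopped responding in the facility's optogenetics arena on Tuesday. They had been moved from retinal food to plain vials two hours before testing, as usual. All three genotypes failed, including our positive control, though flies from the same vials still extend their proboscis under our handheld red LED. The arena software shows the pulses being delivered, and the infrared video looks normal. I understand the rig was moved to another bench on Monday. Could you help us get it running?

Most likely the arena's red LEDs lost their power or trigger connection in Monday's move. The handheld test shows that the flies, opsin and retinal are fine. The software usually logs only the commands it sends, and the infrared backlight generally runs separately, so both can look normal with no stimulus light.

First, run a few long pulses at your usual intensity with white paper where the flies sit, and watch the paper or film it with a phone. Don't rely on the tracking camera, whose filter probably blocks red light.

If there is no light, check that the LED driver's power supply is plugged into a live socket and switched on, and that any lid interlock closes. With the power off, reseat the LED and trigger cables, making sure the trigger goes to the output channel named in the software. Then try the driver's manual or continuous mode. If the LEDs light, the fault is in triggering, so restore external trigger mode and check the selected device, since changing USB sockets can reassign the COM port. If they stay dark, ask the facility to try a spare power supply, cable or driver, in that order.

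If the paper does flash, the light is probably too weak. Look for a knocked current dial, a shifted LED or diffuser, or an unplugged LED bank. Measure the power at the arena floor and compare it with earlier records. Roughly 0.05 to 0.2 mW/mm² at 620 to 660 nm is a reasonable starting range for adults. If the output is normal, shield the arena from any brighter room light at the new bench, which can desensitize CsChrimson.

Confirm the repair with your positive control before running the other genotypes, and tell the facility so that other runs since Monday get flagged. If parts are needed, you can collect pilot data by clamping your handheld LED above the arena, with a small infrared indicator in view to mark the pulses.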